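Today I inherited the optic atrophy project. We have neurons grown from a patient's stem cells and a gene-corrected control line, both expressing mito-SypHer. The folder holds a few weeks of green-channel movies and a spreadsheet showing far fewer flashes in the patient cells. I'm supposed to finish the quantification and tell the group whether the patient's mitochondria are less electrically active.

I need new movies with TMRM and SypHer recorded together, at least every second, and I must pick events from TMRM. These neurons might depolarize normally and merely lack the pH response, which the old movies can't reveal. I'll find the abrupt, reversible TMRM drops, then look for SypHer rising there within a frame. Each cell gets two numbers: drops per minute and the fraction of drops that flash. Reports from other labs conflict, so I'll first see whether that fraction reaches about 90% in our corrected neurons.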